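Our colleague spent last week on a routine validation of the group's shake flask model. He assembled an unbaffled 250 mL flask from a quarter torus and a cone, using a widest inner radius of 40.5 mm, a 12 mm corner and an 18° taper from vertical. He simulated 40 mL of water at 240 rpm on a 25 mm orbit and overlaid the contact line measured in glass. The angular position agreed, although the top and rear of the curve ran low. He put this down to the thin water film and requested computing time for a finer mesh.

**Review.** The finer mesh should wait, since water outlines can be reproduced without resolving a film some 50 µm thick. Retuning surface tension or contact angle is also unlikely to achieve much.

The stronger suspect is the seam between his two solids, where the wall abruptly turns by 18°. Real glass curves smoothly there. Such a seam barely alters the vessel's volume, yet it can pull the crest and tail down by something like 10 to 15 mm, probably by upsetting the liquid that crosses it. Correct angular position does not clear the geometry, and neither would agreement with an inviscid model of the same shape.

He should first look for a shoulder in the tail near 12 mm. He should then rebuild the corner as a 108° arc, which is 90° plus the taper α. With corner radius r and widest radius R, the cone attaches at height r(1 + sin α), or 15.7 mm, and radius R − r(1 − cos α), or 39.9 mm.

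The expected gain rests on narrow evidence, so he should change nothing else and reassess front, crest and tail individually. A remaining crest deficit of up to 3 mm would be normal.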